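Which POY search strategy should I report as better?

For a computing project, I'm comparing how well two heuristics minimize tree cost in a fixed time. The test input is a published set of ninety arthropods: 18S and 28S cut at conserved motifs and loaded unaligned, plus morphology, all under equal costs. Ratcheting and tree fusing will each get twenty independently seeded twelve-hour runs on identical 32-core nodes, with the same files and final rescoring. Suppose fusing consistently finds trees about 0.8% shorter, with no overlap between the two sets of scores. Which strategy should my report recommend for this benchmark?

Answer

What matters first is whether the score you read is the quantity you set out to minimize. With unaligned sequences, POY estimates each tree's cost heuristically through direct optimization, so the same topology can receive different scores under different settings. That could manufacture a small gap if the strategies were evaluated differently. Here they share the files, cost scheme and final rescoring, so the shorter trees are better by the benchmark's own measure.

Cutting 18S and 28S at conserved motifs constrains which positions can be homologous, and equal costs influence how much the variable regions count against morphology. Both choices could matter greatly for arthropod relationships. For your project, however, they simply define the problem that both heuristics have to solve. You are making no claim that the shortest tree is the true one.

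Fusing needs a population of trees to exchange clades between, while ratcheting spends its time on reweighting and branch swapping, and the two might use 32 cores with different efficiency. That would complicate a comparison per tree evaluated. You asked what each achieves in a fixed time, though, and independent twelve-hour runs on identical nodes measure exactly that. Making better use of the allowance is part of winning.

Finally, 0.8% may sound slight, but much of a tree's total cost is unavoidable under any topology, so the percentage understates the difference in the part a search can improve. Nor have both methods hit a common floor, since their scores separate. With twenty independent seeds apiece and every fusing run beating every ratchet run, luck is not a credible explanation. You do not need to know the global optimum to say which came closer.

Recommend tree fusing. State that on this ninety-taxon dataset, under equal costs and with twelve hours on 32 cores, it found trees about 0.8% shorter than ratcheting, with no overlap across twenty runs each. You can be very confident in that conclusion for this benchmark.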